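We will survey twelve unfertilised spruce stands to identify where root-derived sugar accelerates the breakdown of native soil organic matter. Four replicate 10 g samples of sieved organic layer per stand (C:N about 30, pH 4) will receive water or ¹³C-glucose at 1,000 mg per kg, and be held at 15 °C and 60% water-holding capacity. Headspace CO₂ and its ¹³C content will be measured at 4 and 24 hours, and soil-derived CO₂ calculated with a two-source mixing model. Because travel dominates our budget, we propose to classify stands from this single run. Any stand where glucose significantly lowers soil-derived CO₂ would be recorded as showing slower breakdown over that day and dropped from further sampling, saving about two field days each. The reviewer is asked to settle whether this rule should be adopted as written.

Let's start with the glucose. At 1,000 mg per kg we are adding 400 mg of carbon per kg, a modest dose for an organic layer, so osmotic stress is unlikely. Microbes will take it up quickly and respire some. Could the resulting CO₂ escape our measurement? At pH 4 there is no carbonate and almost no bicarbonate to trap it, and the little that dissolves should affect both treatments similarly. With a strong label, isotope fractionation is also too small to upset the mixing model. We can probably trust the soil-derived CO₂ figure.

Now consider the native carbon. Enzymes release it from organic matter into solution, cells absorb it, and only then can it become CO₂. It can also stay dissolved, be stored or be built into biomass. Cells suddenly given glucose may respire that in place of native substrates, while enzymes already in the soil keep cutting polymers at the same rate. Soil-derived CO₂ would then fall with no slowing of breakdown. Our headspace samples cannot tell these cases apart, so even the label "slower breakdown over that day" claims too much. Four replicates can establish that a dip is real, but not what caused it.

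What else does breakdown release that we could follow? Organic matter contains nitrogen and glucose contains none. At a C:N near 30, microbes given sugar may need more nitrogen, and could attack organic matter to get it while respiring less of its carbon. We cannot say that they will in every stand, but those are the stands we want, and more CO₂ readings would not tell us what happened that day. Ammonium accumulation could miss it too, because cells can take ammonium up as fast as it appears. We need its gross production, which we can get from the dilution of a labelled pool.

We should not adopt the rule as written. For each replicate of both treatments, let's prepare three extra 10 g samples with about 3 mg of nitrogen per kg as highly enriched ¹⁵N ammonium, keeping moisture matched. We extract them in 1 M KCl at 0, 4 and 24 hours and calculate gross mineralisation from the amount and enrichment of ammonium. This needs more soil but no more travel.

We should drop a stand only if glucose lowers both fluxes. If CO₂ falls while nitrogen release rises, we record the two as decoupled and keep the stand. That suggests faster breakdown without proving it, since microbial turnover also releases ammonium.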